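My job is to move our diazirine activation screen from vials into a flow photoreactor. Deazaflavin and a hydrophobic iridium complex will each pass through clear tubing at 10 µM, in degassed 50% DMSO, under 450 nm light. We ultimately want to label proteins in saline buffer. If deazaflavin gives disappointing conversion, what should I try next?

Before touching the pump, I should notice that two very different molecules share a carrier chosen around the needs of one. A contest like that partly measures how far each entrant is from its preferred conditions. Membrane researchers meet this when a silicone-containing oil that seals pure lipid films leaves lipid-polymer films leaky, so that the polymer gets blamed for a poor choice of oil.

I could be blaming the catalyst for the carrier. In vials, lit deazaflavin converts DMSO into dimethyl sulfone, which speeds its own destruction and makes it seem less active than it is. I suspect the same in tubing, although I don't know how large the loss would be.

My next run would use phosphate-buffered saline, pH 7.4. Each millilitre needs 980 µL of buffer, 10 µL of 10 mM diazirine and 10 µL of 1 mM deazaflavin, with those stocks supplying the only DMSO. After 10 minutes of argon, I would compare both carriers at matched residence times. If DMSO is responsible, buffer should give higher conversion and preserve more of the catalyst's absorption.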